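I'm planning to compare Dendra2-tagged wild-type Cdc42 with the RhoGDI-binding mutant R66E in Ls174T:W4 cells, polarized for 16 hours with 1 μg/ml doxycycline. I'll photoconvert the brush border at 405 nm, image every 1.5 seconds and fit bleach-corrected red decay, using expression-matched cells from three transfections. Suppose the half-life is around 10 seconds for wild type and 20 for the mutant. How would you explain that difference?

Photoconversion marks the Cdc42 present in the brush border at one moment, so the bleach-corrected red decay reports how quickly those molecules leave. They can diffuse sideways in the membrane or be lifted out by RhoGDI, which shields the lipid anchor. Vesicle traffic probably contributes little over ten seconds, and your 1.5-second interval resolves both half-lives well.

Might R66E slow departure by changing lipid attachment or GTP loading instead? Arg66 is a surface residue that contacts RhoGDI, separate from the C-terminal prenylation motif and the residues that grip the nucleotide, so a large direct effect on either is unlikely. Poor prenylation would also make the protein more cytosolic and quicker to leave, the opposite of your result.

I'd therefore explain the difference as loss of RhoGDI-mediated extraction. Assuming single exponentials, the rate falls from about 0.07 to 0.035 per second. If the exit routes are independent, RhoGDI accounts for roughly half of wild-type Cdc42's departure, with the rest occurring through lateral diffusion and other RhoGDI-independent routes.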